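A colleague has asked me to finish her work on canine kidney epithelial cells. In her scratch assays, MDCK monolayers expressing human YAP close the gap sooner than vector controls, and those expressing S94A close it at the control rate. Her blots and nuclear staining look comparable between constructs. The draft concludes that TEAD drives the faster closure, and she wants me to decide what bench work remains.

Nobody has perturbed TEAD yet, and that is the main job left. S94A also loosens YAP's association with SRF, so it can kill a response that doesn't need TEAD. Clean blots and staining don't exclude this. The SRF link has only limited mammary evidence behind it, so I'll check it with an SRF knockdown alongside.

I need shRNAs covering all the dog TEAD paralogs I can detect. Then I'll scratch vector and wild-type YAP monolayers, each with and without depletion, at matched confluence. Unless CYR61 and ANKRD1 go down, I won't score the TEAD comparison.

Using closure rates, I'll calculate R = (YAP − vector, depleted) / (YAP − vector, control shRNA), keeping the raw rates beside it to catch baseline changes. Her conclusion gains support if R approaches zero in healthy sheets and resistant TEAD restores the effect. An intermediate R means partial dependence or incomplete depletion. At around one or more, I'll pursue other partners while acknowledging residual TEAD.

For now, I'm editing her sentence to say that faster closure requires the mutated region.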